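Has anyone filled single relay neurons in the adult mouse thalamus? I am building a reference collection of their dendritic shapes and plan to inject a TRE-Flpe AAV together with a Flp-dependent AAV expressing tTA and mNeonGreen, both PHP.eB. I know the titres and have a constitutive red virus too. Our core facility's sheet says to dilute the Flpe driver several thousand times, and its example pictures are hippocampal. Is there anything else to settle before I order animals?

Settle the driver:amplifier ratio for your own cells first. That sheet reflects how easily hippocampal neurons switch on. Leaky Flpe must recombine the tTA amplifier before anything glows, and the driver needed varies enormously. CA1 works at 1:10,000–1:1,000, whereas Purkinje cells appear to need about 1:30, some 30–300 times more.

I know of no established thalamic value, so cover several orders of magnitude, including the rich end. Try 1:10, 1:100, 1:1,000 and 1:10,000 in replicate. Work in genomes, multiplying each stock's titre by its volume and dividing by any dilution factor.

Make every mixture 60% amplifier stock, 20% twofold-diluted red virus and 20% driver at the appropriate dilution. Resist stretching your supply with extra buffer, since switching depends nonlinearly on how many genomes each cell receives.

Inject about 250 nl and score native green fluorescence among red relay neurons three weeks later. Bright red with hardly any green means you should add driver. Faint red suggests a delivery or serotype problem. Refine around whichever ratio separates the dendrites a little way from the injection centre.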